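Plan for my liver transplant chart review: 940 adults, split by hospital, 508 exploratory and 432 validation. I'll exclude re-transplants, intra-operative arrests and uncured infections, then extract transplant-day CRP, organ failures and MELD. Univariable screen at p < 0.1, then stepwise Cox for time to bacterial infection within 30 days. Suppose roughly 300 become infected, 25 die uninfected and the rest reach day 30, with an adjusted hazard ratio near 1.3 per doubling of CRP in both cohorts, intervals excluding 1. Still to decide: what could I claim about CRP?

Roughly 300 infections should divide into about 160 exploratory and 140 validation events, enough for a modest set of predictors. Stepwise selection tends to inflate estimates, so the main evidence is that the same hazard ratio appears in the validation cohort, using the model fixed beforehand.

Death prevents later infection, so does censoring the 25 uninfected deaths distort this? Cox regression handled that way estimates the cause-specific hazard, meaning the infection rate among patients still alive and uninfected, which suits my question. Deaths would have to be common and strongly tied to CRP for cumulative incidence to tell a different story. Here they are 2.7% of patients, or one for every twelve infections, and everyone else has complete follow-up. A competing-risks model should give much the same answer, so the Cox analysis stands.

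A hazard ratio of 1.3 per doubling implies about 1.7 for a fourfold difference in CRP. This is a prognostic association, applying to patients who meet my inclusion criteria.

I could claim that higher transplant-day CRP is associated with bacterial infection within 30 days of liver transplantation, independently of the covariates in the model, with about a 30% higher hazard per doubling, and that this association replicated in a separate hospital cohort.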